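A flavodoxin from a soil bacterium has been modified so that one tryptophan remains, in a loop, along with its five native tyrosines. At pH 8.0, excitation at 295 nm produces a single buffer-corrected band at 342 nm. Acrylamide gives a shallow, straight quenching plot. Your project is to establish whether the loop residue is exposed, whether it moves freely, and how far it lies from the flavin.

Question 1. What must you establish before interpreting the peak or slope?

Answer. You must find out what is emitting. Tyrosine's ionized fraction is 1/(1 + 10^(pKa − pH)), which here is 0.3% for a pKa of 10.5 but half if the protein lowers it to 8. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, imitating partial exposure and raising or lowering the slope. Neither one band nor a straight plot excludes it. Replace the tryptophan and measure again, keeping concentration, pH and settings constant. Negligible emission justifies ordinary analysis.

Question 2. Suppose that variant emits. How do you isolate the loop's signal?

Answer. Titrate the variant and free tyrosine, following absorbance at 295 nm, and fit each pKa. A rise near pH 8 is suggestive of tyrosinate, though impurities, unfolding and flavin changes must be excluded. Mutation may change the background, so subtraction is inexact. Instead, grow a tryptophan auxotroph carrying your single-tryptophan construct, wash it, starve it for about 30 minutes, and add 7-azatryptophan before inducing. Excite the product at 310-320 nm and collect near 380 nm. Unlabelled protein must lack this band, and labelled protein must retain its activity and kinetics.

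Question 3. How does the clean signal yield mobility and distance?

Answer. Fit the anisotropy decay with r(t) = r₀exp(−t/θ). A mobile side chain gives about 1 ns, which favours exposure without proving it, while a fixed one tumbles with the protein. Lifetimes with and without flavin give E = 1 − τDA/τD, and the half-transfer distance R₀ then gives R = R₀(1/E − 1)^(1/6). Flavin removal may disturb the fold, so verify E through enhanced acceptor emission. Report a range if the residue is fixed, since changing the orientation factor from 2/3 to 0.02 roughly halves R.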